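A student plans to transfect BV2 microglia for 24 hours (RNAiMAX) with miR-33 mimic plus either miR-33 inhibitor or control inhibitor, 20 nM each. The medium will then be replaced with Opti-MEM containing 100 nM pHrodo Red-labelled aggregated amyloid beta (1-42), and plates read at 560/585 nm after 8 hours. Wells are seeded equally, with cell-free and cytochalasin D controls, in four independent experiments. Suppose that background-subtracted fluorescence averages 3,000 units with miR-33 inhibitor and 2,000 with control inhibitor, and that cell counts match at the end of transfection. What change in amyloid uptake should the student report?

If I am a BV2 cell here, I spend a day with lipid and 40 nM total oligonucleotide, whichever arm I am in. Then I move into Opti-MEM, meet the aggregates and spend eight hours delivering them to acidic compartments, where they light up.

Does the cargo injure me? Acute amyloid toxicity generally takes micromolar concentrations, often for a day or more. At 100 nM for eight hours, even with little serum, I should still be healthy and feeding. To explain the gap, injury would have to disable a third more of the population in the control wells, despite identical dosing. Unequal growth is similarly implausible, since counts start matched and eight hours in Opti-MEM is too short to open a 50% lead.

Could relieving miR-33 repression simply make my lysosomes more acidic? It might slightly, but pHrodo is already largely switched on at lysosomal pH, so a 1.5-fold brightening would need a substantial acidification defect in the controls. More internalised cargo is the likelier explanation, and cytochalasin D checks that the signal depends on actin-driven uptake.

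I would report that miR-33 inhibitor increased amyloid uptake by about 50% (1.5-fold) over control inhibitor in mimic-transfected cells, measured as pHrodo fluorescence at eight hours.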